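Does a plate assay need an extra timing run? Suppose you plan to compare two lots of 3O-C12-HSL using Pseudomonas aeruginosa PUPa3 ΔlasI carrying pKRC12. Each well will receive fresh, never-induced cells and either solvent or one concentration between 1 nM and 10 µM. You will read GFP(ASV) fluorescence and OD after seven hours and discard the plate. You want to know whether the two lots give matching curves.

No extra run is needed. Reset time matters when signal is withdrawn or the same cells are stimulated again. In PUPa3, GFP(ASV) fluorescence lingers for hours after washout, and longer after a high dose, so leftover brightness can be mistaken for a new response. Those designs require a measured return to baseline.

Your cells start uninduced and stay in a single dose until they are read. There is no earlier response to carry over, so the slow fading cannot distort the comparison, whatever causes it.

The rest of the design is sound as well. Seven hours allows for slow induction, and the host retains chromosomal lasR, which pKRC12 needs in PUPa3 despite carrying a lasR cassette. This reporter's performance differs from one laboratory to another, so check that your own curves level off at the top. The dilution series you have planned will show that.

Run the plate as designed, normalize fluorescence to OD, subtract the solvent control, and compare the lots.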